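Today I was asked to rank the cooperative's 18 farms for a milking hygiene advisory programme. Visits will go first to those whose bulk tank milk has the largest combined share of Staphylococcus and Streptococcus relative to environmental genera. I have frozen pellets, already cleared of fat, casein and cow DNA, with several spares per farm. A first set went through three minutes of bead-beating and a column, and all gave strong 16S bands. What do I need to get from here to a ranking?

The natural move is to sequence those extracts and sort the percentages. But beating alone, however vigorous, tends to under-represent the very two genera I am ranking on, probably because their walls survive. It also lowers Shannon diversity while leaving the bands strong. I could send advisers to the wrong farms.

I will start again from the spares. Each gets 450 µL of PowerFood Solution MBL, 100 U mutanolysin and lysozyme (25 µg/mL final, my reading of an ambiguous published dose) for 30 minutes at 37 °C. Next comes 10 µL proteinase K at 12.5 mg/mL for 30 minutes at 55 °C, then 10 minutes at 70 °C, beads and the column.

I cannot assume the hardest beating is best. I will try 10 seconds at 4 m/s against six 30-second runs at 6.5 m/s on a whole-cell mock of staphylococci, streptococci, Gram-negatives and Corynebacterium, keeping whichever lands nearer its known composition.

Labs disagree about the enzyme effect, so before ranking anyone I will check whether digested and undigested portions of one milk differ more than replicates do.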